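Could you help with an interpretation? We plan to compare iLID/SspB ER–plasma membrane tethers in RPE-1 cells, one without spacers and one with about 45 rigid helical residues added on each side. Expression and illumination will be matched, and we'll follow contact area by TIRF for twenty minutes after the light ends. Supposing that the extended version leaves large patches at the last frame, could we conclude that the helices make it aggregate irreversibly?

Your inference assumes that a longer connector, if healthy, would let go at least as readily as a short one. That is unsafe whenever many connectors share the job. Added length probably allows more of them to bind across a wider patch, so perfectly ordinary binding can look remarkably stubborn.

At 0.15 nm per residue, your helices add roughly 14 nm, taking the estimated gap from 9 to about 23 nm. Large, lingering islands are expected at that spacing. You could end up rejecting a working tether as an aggregate, and calling it irreversible merely because the movie ended.

Increasing rigid spacer length speeds contact formation, enlarges the contacts, slows their dissolution and raises the level at which recovery flattens out. That runs against effective-concentration intuition, and we are surer of the behaviour than of its cause. Your supposed result would therefore establish neither aggregation nor permanence.

Image the cells before stimulation, and exclude existing intracellular puncta when you segment the plasma membrane partner. Check for the rest of the expected pattern: an earlier rise, and larger contacts in similar numbers. Then record well past twenty minutes and fit recovery with a free plateau, P. Report the half-time and the residual fraction, (P − A₀)/(A_peak − A₀), where A₀ is the starting area. Describe whatever remains as incomplete recovery within the time observed.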